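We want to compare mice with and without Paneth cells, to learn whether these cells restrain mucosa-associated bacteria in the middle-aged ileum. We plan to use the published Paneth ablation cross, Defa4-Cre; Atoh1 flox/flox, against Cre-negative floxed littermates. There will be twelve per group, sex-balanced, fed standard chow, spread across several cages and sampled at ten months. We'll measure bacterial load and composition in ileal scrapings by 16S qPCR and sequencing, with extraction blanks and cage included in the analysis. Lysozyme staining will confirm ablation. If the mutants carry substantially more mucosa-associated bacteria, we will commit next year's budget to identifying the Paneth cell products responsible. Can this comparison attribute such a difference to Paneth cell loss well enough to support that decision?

The design handles the familiar microbiome problems well. Littermates limit maternal and background effects, cage is modelled, blanks address contamination, and qPCR separates load from relative abundance. Any sharing of microbes between genotypes would tend to shrink a difference, so it would not explain a large positive result.

The harder question is whether Paneth cells are all that the mutants will lack. Atoh1 is required for the whole intestinal secretory lineage, including goblet cells, so specificity depends on the deletion staying within Paneth cells. Defa4 is a suitably restricted driver, but this Cre is constitutive and deletion is permanent. Occasional activity in a progenitor, or reversion of a Paneth-lineage cell to a stem cell, could establish an Atoh1-null crypt. Reversion is a credible risk here because Paneth cells can dedifferentiate, and removing Atoh1 withdraws the factor that maintains their secretory identity. Such crypts would supply no goblet cells and could accumulate over ten months. The cross being published does not establish its specificity at that age.

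That possibility bears directly on the readout. Fewer goblet cells would mean a weaker mucus barrier, which could increase bacterial contact with the epithelium independently of any Paneth product. Lysozyme staining would look like successful ablation in either case, and the Cre-negative littermates could not separate the explanations. Goblet loss may prove negligible, but nothing planned measures it, and it could misdirect a year's budget.

I would run the comparison with one addition: quantify MUC2-positive goblet cells along ileal sections from both genotypes at ten months, looking particularly for goblet-free crypt and villus stretches. If goblet cells are preserved, a substantial bacterial increase would reasonably support pursuing Paneth products. If they are depleted, this cross cannot assign the effect to Paneth cells. The budget commitment should wait for that stain.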